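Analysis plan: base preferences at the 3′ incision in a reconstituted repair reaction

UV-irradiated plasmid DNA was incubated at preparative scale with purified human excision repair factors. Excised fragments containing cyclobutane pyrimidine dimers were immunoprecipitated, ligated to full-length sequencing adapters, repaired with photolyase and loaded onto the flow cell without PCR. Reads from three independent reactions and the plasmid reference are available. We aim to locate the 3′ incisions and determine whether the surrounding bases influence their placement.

Read ends can misrepresent incisions when library PCR rescues fragments that missed 3′ ligation. KAPA HiFi can do this by extending a primer bound to insert bases resembling the adapter's start, which are subsequently trimmed away. Our libraries had no PCR step, and a fragment without both adapters cannot form a cluster. We will therefore treat trimmed ends as incisions and retain reads regardless of whether their downstream bases resemble the adapter.

1. We will trim the 3′ adapter and keep good-quality reads in which it was found, ensuring that the whole insert was read.
2. We will align to the circular reference with mismatches allowed, keeping unique placements. Reads with identical coordinates will be retained, since independent excisions will often coincide on a plasmid.
3. For each length, we will multiply the read count by the peak positional dipyrimidine frequency. We will set length boundaries where this score falls sharply, expecting roughly 22–30 nucleotides.
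4. We will place each incision immediately after the last aligned 3′ base and extract five reference bases on each side, respecting strand.
5. Where enough reads have a single cytosine-to-thymine mismatch, we will use that deamination mark to locate the dimer and plot its position by read length. Most should lie about 4–10 nucleotides from the 3′ end.
6. We will draw background sites from the same plasmid at matching distances downstream of dipyrimidines, so that the composition of damage sites is not mistaken for cleavage preference.
7. At each position, we will divide each base's observed frequency by its background frequency and plot the base-two logarithm of that ratio.
8. We will analyze the reactions separately and report preferences that agree across all three, checking that they do not depend on a few heavily sampled sites.

Conclusions will be limited to this reaction system and the sequence contexts present in the plasmid.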